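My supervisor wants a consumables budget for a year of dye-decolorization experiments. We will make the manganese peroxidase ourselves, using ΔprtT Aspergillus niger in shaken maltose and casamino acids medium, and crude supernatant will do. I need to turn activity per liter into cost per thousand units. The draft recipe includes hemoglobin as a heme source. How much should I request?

The budget depends on whether we need hemoglobin at all. Pricing the draft as written assumes that its heme is what raises activity. But in this type of host and medium, soy protein at 5 g/L does at least as well with no heme, and it costs far less. Other labs' results are mixed, so I need our own numbers.

I will run triplicate flasks with no addition, soy, 2.5 g/L hemoglobin, 500 mg/L fresh unheated hemin, and hemin together with soy. The soy comes from a 50 g/L stock autoclaved at 121 °C for 15 minutes. The hemoglobin gets 0.2 μm filtration, because autoclaving would more than halve its yield and distort my costing. On days two and four, I will subtract the signal from untransformed cultures in matching media, so that I do not count heme's own reactivity as product.

Cost per thousand units is 1,000 times medium cost per liter, divided by corrected units per liter. If soy keeps up with hemoglobin, I will budget for soy, plus hemin only if it improves yield. Otherwise, I will budget for the top performer.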